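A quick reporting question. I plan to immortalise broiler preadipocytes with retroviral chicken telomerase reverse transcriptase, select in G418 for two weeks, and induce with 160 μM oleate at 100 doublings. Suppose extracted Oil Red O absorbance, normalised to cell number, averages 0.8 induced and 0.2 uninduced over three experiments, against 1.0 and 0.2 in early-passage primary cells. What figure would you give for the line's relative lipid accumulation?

What I notice first is that the uninduced signal is 0.2 in both cultures, so part of each induced reading is baseline lipid and background stain. I'd take that off before comparing them. The line gains 0.8 − 0.2 = 0.6, the primary cells gain 1.0 − 0.2 = 0.8, and 0.6/0.8 is 0.75.

I do wonder, with a retroviral insertion and 100 doublings, whether the line might have become transformed. Would that move this number? Faster growth could put more cells in each well and inflate the staining, but you've normalised to cell number. If transformation had weakened lipid storage, that would be a real property of the line, and your comparison would already include it. It would bear on a broader claim that the cells are normal in every respect, but you're only reporting how much lipid they accumulate, measured directly against primary cells. So it doesn't change the figure.

I'd give 75%, worded as: “At 100 population doublings, oleate-induced lipid accumulation in the line was 75% of that in early-passage primary preadipocytes, measured as Oil Red O absorbance normalised to cell number after subtracting uninduced values.” Include the four means and the spread across your three experiments. Dividing the induced readings directly gives 80%, but that includes the baseline, so 75% is the better measure of the response to oleate.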